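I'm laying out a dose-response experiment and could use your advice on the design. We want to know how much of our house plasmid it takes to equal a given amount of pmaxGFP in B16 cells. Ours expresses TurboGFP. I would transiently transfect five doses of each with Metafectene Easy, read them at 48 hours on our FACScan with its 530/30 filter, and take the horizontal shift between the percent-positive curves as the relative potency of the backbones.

Each point on those curves arises when cells take up plasmid, make the fluorescent protein, and give enough signal to pass a gate set above autofluorescence. The protein therefore helps determine where the curve sits. In B16 cells with your reagent and optics, TurboGFP produces less brightness and a smaller positive fraction than the kit GFP. Your shift would charge that loss to the house backbone, and adding doses would not separate the two contributions.

First, build a version of the house plasmid whose reporter insert is identical to the one in pmaxGFP. Next, run your five doses of that version alongside five of pmaxGFP, using one cell suspension and the same complexing conditions at each dose. Include wells given a nonfluorescent plasmid. At harvest, gate on intact cells and use those wells to place a common threshold. Plot percent positive against dose, with the mean intensity of positives in a second panel.

Calculate relative potency from the two curves that share the kit GFP, and leave the TurboGFP version out of that estimate.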